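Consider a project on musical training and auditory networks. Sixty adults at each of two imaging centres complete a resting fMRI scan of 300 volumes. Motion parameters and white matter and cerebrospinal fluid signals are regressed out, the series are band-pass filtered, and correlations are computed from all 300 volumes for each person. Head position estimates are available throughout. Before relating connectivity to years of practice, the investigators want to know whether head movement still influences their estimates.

Most analysts would begin by correlating each connection with mean framewise displacement across participants, and here that is the right choice.

This check can mislead when frames have been scrubbed. An average over the survivors omits the largest movements and does not measure how much data each person lost, so the number removed and the proportion retained need their own tests. In this project, however, everyone contributes all 300 volumes. The mean includes every movement, and with no variation in data loss there is nothing further to correlate. The usual procedure applies.

1. Average each participant's framewise displacement over the whole scan.

2. Choose a fixed set of locations, such as 1,000 random grey matter voxels, and calculate connectivity between every pair in each person.

3. Correlate each connection with mean displacement across participants. Do this separately for each centre, since differences between centres can confound a pooled result.

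4. Shuffle the displacement values among that centre's participants and recalculate the correlations. Repeat many times to build a null distribution.

5. Scale the observed and null distributions to unit area, and integrate the lower of the two curves. Aim for a shared area above 95%.

6. If a centre falls short, reconsider the denoising and inspect individuals. Each person's connectivity values should peak near zero, with a slightly positive mean. Exclude corrupted images, normalisation failures that cannot be repaired, and people whose motion exceeds the third quartile by more than three interquartile ranges. Then rerun the check.

7. Fix these decisions before examining musical training, and report the overlaps before and after any exclusions.

The 95% figure is a convention. Reaching it indicates little widespread linear association with motion, although individual connections may still be affected. Once both centres pass, the investigators can proceed to their planned analysis.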